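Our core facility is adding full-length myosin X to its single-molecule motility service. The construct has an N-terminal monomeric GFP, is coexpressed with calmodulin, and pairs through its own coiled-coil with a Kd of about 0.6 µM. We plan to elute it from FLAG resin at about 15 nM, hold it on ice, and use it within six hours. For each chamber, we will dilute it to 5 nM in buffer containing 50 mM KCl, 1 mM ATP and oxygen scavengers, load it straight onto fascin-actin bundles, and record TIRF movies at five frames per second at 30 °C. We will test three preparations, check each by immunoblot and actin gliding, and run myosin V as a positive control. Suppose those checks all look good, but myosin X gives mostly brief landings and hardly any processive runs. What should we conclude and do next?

Your myosin X is probably almost all monomer by the time you image it. With a Kd of 0.6 µM, only about 5% of heavy chains are paired at equilibrium in the 15 nM eluate, and fewer than 2% at 5 nM. A single head will bind actin and let go as ATP cycles, giving just the brief landings you describe.

Your checks would not reveal this. Myosin V has a long, stable coiled-coil and stays dimeric at these dilutions, so it validates the ATP, tracks and imaging without facing the same problem. Gliding works with monomers because many anchored heads share a filament, and an immunoblot shows only that the chain is intact. Together, across three preparations, they do make dead or degraded motor unlikely. Five frames per second should also capture runs lasting a second or more, and fascin bundles are a suitable track.

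Tail-mediated autoinhibition remains plausible for the full-length protein, especially since surface attachment can relieve it in gliding assays. However, even fully opened molecules would rarely pair at your concentration. Loading the eluate undiluted would hardly help. Concentrating it to micromolar levels would take more than a hundredfold reduction in volume, and the dimers might separate soon after dilution, which is a fragile basis for a service.

Do not report the motor as nonprocessive or make more identical preparations. Build a constitutively dimeric version, keeping the GFP, motor, lever arm and native coiled-coil, and replacing the inhibitory tail with a GCN4 zipper on a flexible linker to reduce the risk of disturbing native antiparallel pairing. Test it at 5 nM under your existing conditions. I expect runs to appear, although that would not separate the effects of pairing and tail removal. If they do, offer it as an engineered dimer, and leave full-length processivity off the service list for now.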